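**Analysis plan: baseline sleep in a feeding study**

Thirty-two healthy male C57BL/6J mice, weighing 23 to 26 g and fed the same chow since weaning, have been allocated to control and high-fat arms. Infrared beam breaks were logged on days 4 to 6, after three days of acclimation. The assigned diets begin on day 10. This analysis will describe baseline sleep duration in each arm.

Most analysts would first score at least 40 seconds without a beam break as sleep, and we will do so. That rule can hide excess sleep in obese mice and is unreliable after a diet change, when EEG/EMG is needed. Our recordings end before the diets begin, so both arms are lean and on their usual food. Agreement with EEG in such mice is about 90%. We will sum qualifying intervals per mouse and light phase, average across days, and report each arm's mean estimated sleep and standard deviation.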